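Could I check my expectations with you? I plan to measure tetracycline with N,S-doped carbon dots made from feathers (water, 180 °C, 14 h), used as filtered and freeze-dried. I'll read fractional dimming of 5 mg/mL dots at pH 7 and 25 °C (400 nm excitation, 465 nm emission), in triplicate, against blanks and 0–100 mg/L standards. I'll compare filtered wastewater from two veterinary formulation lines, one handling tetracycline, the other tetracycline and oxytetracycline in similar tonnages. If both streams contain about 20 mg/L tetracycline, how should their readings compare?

The comparison depends on what makes the dots dim. Besides being the analyte, tetracycline absorbs the 400 nm excitation light. At 20 mg/L, or about 45 µM, its absorbance there is roughly 0.1–0.2 per centimetre, enough to remove about 10–20% of the signal in an ordinary cuvette. Oxytetracycline differs by one hydroxyl group and has essentially the same chromophore, so it will screen the light similarly. It also shares the groups that would bind the dot surface, and nothing in the feather preparation provides a way to distinguish the two.

For this to be negligible, oxytetracycline would have to be present at only a small fraction of the tetracycline concentration. Similar tonnages do not guarantee equal discharges, particularly with batch production, but they make comparable concentrations the reasonable expectation. Filtering the wastewater removes particles while passing both dissolved drugs, and pH 7 leaves both in similar ionization states.

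The remaining materials offer no rescue. Filtration and freeze-drying leave salts and small feather-derived products with the dots, but these are shared with the standards. Calcium and magnesium in the wastewater can complex both drugs and shift their absorption towards 400 nm, while coloured excipients can add screening. These could alter either reading, but would not selectively silence oxytetracycline. Blanks remove background emission without correcting for lost excitation.

The mixed stream should therefore dim the dots more and read falsely high. If it carries about 20 mg/L of each drug, it should read roughly 40 mg/L as tetracycline, against about 20 mg/L for the other stream, with somewhat less than twice the fractional dimming. An oxytetracycline-only calibration would establish the exact response factor. The mixed result should be reported as total tetracyclines in tetracycline equivalents, and measuring tetracycline itself requires a separation such as HPLC or LC-MS.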